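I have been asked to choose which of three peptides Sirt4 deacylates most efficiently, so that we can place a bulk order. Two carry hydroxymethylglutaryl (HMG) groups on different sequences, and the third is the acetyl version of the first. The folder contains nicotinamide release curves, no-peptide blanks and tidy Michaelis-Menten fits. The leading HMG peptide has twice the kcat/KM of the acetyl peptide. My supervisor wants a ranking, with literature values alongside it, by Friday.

These fits describe NAD⁺ cleavage, and the order depends on deacylation. Nicotinamide leaves before the acyl group comes off, and an HMG peptide can prompt Sirt4 to hydrolyze NAD⁺ while remaining modified itself. Even a good substrate can do this. The blanks cannot account for it, because it requires the peptide.

That could reverse the ranking. If only about 40% of the leader's signal represents product, its twofold advantage becomes 2 × 0.4 = 0.8 relative to acetyl, which should run close to 1:1. Here is what I need to do.

1. I will rerun each peptide with a blank, measuring nicotinamide and peptide conversion under identical conditions over the same interval.
2. I will quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, then quantify modified and unmodified peptide by LC-MS against standards, allowing for the dilution.
3. For each peptide, I will calculate f = deacylated peptide formed / blank-corrected nicotinamide released. The two HMG sequences need separate values.
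4. I will confirm that substrate loss matches product gain and that acetyl gives f near 1. If acetyl also falls short, I will examine calibration and recovery first.
5. I will repeat this at several times and peptide concentrations. If f holds steady, I can multiply kcat and kcat/KM by it. Otherwise, I will fit directly measured product rates.
6. I will rank the corrected efficiencies and check whether the literature constants were corrected or came from direct product measurements before listing them alongside ours.

If I cannot get instrument time by Friday, I will use 0.4 for the HMG peptides and label the ranking provisional. That figure has thin support and may shift with sequence or conditions, so it cannot settle a contest this close. The order should wait for our own values.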